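A hasty analyst may credit a whole mass spectrometry peak to one minor form of the water contaminant microcystin. Yet isomers lacking a different methyl group share its mass, retention time and usual fragments. Only fragments that locate the missing group expose them.

Likewise, on brain western blots, secreted and full-length amyloid precursor protein migrate almost together. An antibody recognising both exaggerates secretion unless the full-length form is excluded. In each case, a position is mistaken for an identity.

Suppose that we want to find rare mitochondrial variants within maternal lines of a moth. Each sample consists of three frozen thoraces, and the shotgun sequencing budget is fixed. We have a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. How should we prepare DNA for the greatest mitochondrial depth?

A microfuge pellet, like a peak or band, gathers everything that behaves alike. Here the uncounted companion is nuclear DNA, probably in small or broken nuclei, and it consumes reads needed to detect rare variants. Much survives 1,000 × g, so a following 6,000 × g pellet is no richer in mitochondrial DNA than whole tissue.

Recognising the contaminant won't recover those reads, so it must be removed. Clear at 1,000 × g, spin at about 6,000 × g, and collect mitochondria from that supernatant at 13,000 × g, each for 10 minutes at 4 °C. Tune the middle force by qPCR, choosing the best final ratio of mitochondrial to nuclear DNA that leaves enough for a library.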